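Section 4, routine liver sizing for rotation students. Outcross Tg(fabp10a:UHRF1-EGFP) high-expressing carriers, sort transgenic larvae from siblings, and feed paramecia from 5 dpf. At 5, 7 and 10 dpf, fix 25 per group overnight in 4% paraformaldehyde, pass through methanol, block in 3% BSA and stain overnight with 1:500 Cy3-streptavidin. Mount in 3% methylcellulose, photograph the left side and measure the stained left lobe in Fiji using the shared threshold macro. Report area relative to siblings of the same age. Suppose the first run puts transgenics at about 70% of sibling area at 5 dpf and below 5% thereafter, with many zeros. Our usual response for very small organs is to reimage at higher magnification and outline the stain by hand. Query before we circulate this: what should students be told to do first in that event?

A fall from 70% to below 5% of sibling area in two days would mean that most of the liver had disappeared. High UHRF1 could plausibly arrest growth or kill hepatocytes, so I cannot dismiss that. Still, arrest alone would require sibling area to grow more than fourteenfold between 5 and 7 dpf, and it would not produce zeros.

Could the staining have failed generally? Bad reagent or poor penetration in older larvae should also affect siblings of the same age. Poor feeding could shrink transgenic livers, but hardly erase them, and mounting angle seems equally inadequate. The shared threshold could miss dim tissue, although outlining by hand would help only where some stain remains visible.

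That brings me to what the stain represents. Streptavidin highlights liver because hepatocytes are rich in endogenous biotinylated enzymes, so stained area equals organ area only while the cells retain that metabolic character. Nothing here checks that in the transgenics, whose hepatocytes are the very cells being perturbed. If they lose the signal, a substantial liver could score zero, and closer imaging would reproduce the error convincingly.

I want a boundary that does not depend on hepatocyte function. EGFP is tempting, but methanol can quench it, and the fabp10a promoter could fade along with differentiation, so its absence would settle nothing. A nuclear counterstain shows tissue regardless and works on the larvae already fixed.

I would tell students to hold off on outlining and first counterstain about five zero or near-zero transgenics and five siblings with DAPI, then take optical sections through the liver region and compare the anatomical outline with Cy3 in each larva. Liver extending beyond the stain means they should report reduced labeling and size the organ anatomically, while matching tiny outlines justify the usual tracing. I am confident this is the right first step, although loss of labeling remains a suspicion until that comparison is made.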